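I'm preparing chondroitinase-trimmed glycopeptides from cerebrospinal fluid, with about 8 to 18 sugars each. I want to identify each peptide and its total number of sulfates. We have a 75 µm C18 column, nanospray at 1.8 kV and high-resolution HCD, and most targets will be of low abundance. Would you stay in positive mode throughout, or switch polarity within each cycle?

Your choice turns on whether a group's reputation for falling off applies at the moment you weigh it. Such reputations are often earned under energetic conditions. A milder step may leave the same bond intact, probably because too little energy reaches it, so each step has to be judged separately.

Sulfate is certainly lost during HCD, but the precursor is weighed without that treatment. Switching would insure against source loss, which appears limited for these glycopeptides under gentle spray. You would pay with fewer fragmentation attempts on faint ions, and your list of glycopeptides would probably shrink.

Stay positive, taking the peptide from HCD and the sulfate total from MS1. Even forms with 16 to 18 sugars can keep six or seven sulfates as protonated ions. Survey m/z 600–2000 at 120,000 resolution, and fragment charges 2+ to 7+ in a three-second cycle. Accept precursor compositions within 10 ppm, however few sulfates the fragments show.

The support comes from one setup, so overlay traces 79.9568 Da apart. Separated peaks support real glycoforms. If prominent lighter peaks exactly follow heavier ones, soften the source and regard the counts so far as lower limits.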